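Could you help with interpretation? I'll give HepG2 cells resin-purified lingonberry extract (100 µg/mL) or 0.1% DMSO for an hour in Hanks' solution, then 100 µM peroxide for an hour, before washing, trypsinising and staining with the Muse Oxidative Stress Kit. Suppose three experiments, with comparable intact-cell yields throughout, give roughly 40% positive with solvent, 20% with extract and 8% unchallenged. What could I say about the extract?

The Muse reagent is based on dihydroethidium, so it scores cells with raised intracellular oxidant activity, particularly superoxide. Peroxide takes your positive fraction from 8% to 40%, and the extract removes 20 of those 32 percentage points.

The main thing I would consider is whether stressed cells detached and were washed away, making the extract group look healthier. That would require substantial extra cell loss in that group, which your comparable intact-cell yields argue against. Washing before staining also removes the bulk extract, leaving little to interfere with the dye, and all groups share the trypsinisation.

You can say that the extract at 100 µg/mL reduced peroxide-induced oxidative stress in HepG2 cells, halving the ROS-positive fraction from about 40% to 20% and suppressing roughly 60% of the rise above baseline. That holds whether it acts by scavenging oxidants, binding iron or altering the cells' response, which this assay does not distinguish. Report it with the spread across your three experiments.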